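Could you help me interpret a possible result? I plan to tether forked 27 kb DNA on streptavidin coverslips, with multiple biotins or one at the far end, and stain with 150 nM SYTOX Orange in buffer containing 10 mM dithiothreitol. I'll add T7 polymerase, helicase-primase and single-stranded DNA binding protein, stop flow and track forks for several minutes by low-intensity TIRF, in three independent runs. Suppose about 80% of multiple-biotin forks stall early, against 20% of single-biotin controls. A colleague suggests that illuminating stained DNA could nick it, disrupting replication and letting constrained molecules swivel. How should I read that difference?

Read it as evidence that torsional constraint makes T7 forks stall. Light-induced nicking would not plausibly produce that difference.

Multiple biotins anchoring both strands stop the far end from rotating, so unwinding builds positive supercoils ahead of the fork. With no topoisomerase present, the rising torque opposes further progress. A single biotin provides a swivel that lets the twist escape.

Your colleague is right that illuminated SYTOX Orange can nick DNA, but consider which way that would push the result. A nick ahead of the fork would release the strain and make a constrained molecule behave like a control, narrowing the gap. Nicks might therefore account for some of the 20% of multiple-biotin forks that keep going. If most molecules were nicked early, you would see little difference between the constructs.

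Damage that directly stops replication would affect both groups, since they share the sequence, dye and illumination. Only 20% of controls stall early from all causes combined, so that damage cannot account for 80% stalling in the constrained group. Low intensity, a few minutes of imaging and 10 mM dithiothreitol also favour a modest nicking rate.

Report the stalled fractions for each of the three runs, and attribute the roughly 60 percentage point excess to torsional constraint. Any nicking probably makes that a slight underestimate.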